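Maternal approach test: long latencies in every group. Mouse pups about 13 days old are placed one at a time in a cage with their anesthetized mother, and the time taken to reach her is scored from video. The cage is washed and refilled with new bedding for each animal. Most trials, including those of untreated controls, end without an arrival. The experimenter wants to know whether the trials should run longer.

At this age, most pups may freeze on entirely clean bedding, probably because it is unfamiliar. The mother's scent alone is not enough, so change the floor before extending the trial. Mix 30 cc of soiled bedding from the litter's own cage with 100 cc of clean corncob, and spread it evenly so that no patch attracts the pup. Clean the cage and lay a new portion for every animal. This ratio is a starting point with limited evidence behind it, so confirm that most untreated pups now set off and reach her.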